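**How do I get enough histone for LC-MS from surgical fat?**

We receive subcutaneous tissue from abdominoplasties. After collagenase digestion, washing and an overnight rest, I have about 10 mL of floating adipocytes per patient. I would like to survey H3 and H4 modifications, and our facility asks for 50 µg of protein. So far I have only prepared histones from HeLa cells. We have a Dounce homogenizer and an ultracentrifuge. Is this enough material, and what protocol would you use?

**Best answer**

The standard route is to purify nuclei and then add acid, but with floating adipocytes it tends to give poor, erratic yields. You could end up with only a third to a half of the available protein and miss your facility's minimum. You also have little need for that cleanup. These cells are more than 95% fat, the oil separates after acidification, and most nonbasic proteins precipitate.

**Put the acid straight onto the intact cells.**

1. Drain off the medium and add 0.33 M (0.66 N) H₂SO₄. The best ratio is unsettled, so start with a volume equal to the packed cells.
2. Count only water when calculating dilution: final molarity = 0.33 × acid volume / (acid volume + residual aqueous volume). For example, 10 mL of acid with 1 mL of leftover water gives 0.30 M.
3. Dounce at once, using five strokes.
4. Centrifuge for 10 minutes at 250 × g and take off the oil.
5. Resuspend the pellet in the liquid above it and move both to a fresh tube. Histones may be in either.
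6. Turn the tube slowly for 2 hours at 4°C.
7. Ultracentrifuge for 60 minutes at 100,000 × g and 4°C. Don't substitute a slower spin without validating it.
8. Precipitate the supernatant with 25% trichloroacetic acid, then measure the recovered protein by Bradford against albumin.

You can expect around 100 µg. Roughly two thirds of the Coomassie staining should be histone, although comigrating globins, fatty acid binding protein and ribosomal proteins can flatter that estimate. Follow with chromatography if you need cleaner material or exhaustive coverage.

Support for this method is narrow and does not extend to frozen tissue, intact tissue or brown fat. Check it by immunoblotting whole cells beside extract, loading equal cell equivalents rather than equal protein. Look for nearly all the H3 and about 70% or more of the H2B. The same blot on split samples will settle your acid volume.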